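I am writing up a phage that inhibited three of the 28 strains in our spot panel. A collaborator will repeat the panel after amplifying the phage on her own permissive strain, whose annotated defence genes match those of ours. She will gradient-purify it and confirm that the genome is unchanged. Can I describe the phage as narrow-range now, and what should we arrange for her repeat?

Describe only your stock as narrow, and name its host. Hers could inhibit three strains or around twenty, because a change of propagation host can alter spot range severalfold despite every check you list. DNA methylation may be responsible, although that is unproven and the shift cannot be predicted from one stock.

Grow the phage on both strains, match the titres and spot them together in triplicate. If they differ, swap the hosts for another passage and see whether the range follows. Report each phage and host pairing separately.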